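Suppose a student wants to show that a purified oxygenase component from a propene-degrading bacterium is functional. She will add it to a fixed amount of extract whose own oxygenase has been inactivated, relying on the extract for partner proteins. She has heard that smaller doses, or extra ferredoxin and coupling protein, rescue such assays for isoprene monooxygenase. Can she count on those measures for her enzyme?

**What does she risk with one large dose?**

She risks rejecting functional protein. Iron-deficient Rhodococcus isoprene oxygenase brings propyne-treated extract back to its starting rate at around 0.1 mg per mg of extract protein, yet gives a slower reaction at 0.25.

**How dependable are the two measures?**

The smaller dose works in that system, but her enzyme may respond differently. Adding the two partners with the oxygenase works in untreated Rhodococcus extract, turning a rough halving of the rate into a rough doubling. Expecting it to rescue an inactivated extract is a reasonable bet at best, even for the isoprene enzyme.

**What should she do?**

She should assay duplicates at 0, 0.025, 0.1 and 0.25 mg per mg, with matched extract and buffer volumes and a mock-treated reference, going higher if the rate is still climbing. Specific activity comes only from doses where the background-corrected rate scales with the amount added. She therefore starts with the titration and keeps the partners, at 5 µM each with equimolar oxygenase, as her first follow-up if every dose fails.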